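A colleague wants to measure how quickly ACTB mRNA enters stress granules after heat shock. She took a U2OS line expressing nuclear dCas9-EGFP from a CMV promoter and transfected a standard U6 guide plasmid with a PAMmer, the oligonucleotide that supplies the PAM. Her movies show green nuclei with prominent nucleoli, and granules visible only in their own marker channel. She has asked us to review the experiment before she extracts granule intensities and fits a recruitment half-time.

The fit should wait, because nothing yet shows that ACTB is labeled. Bright nucleoli suggest dCas9 without a guide. A lone U6 cassette can fall so far behind CMV-driven protein that even a plentiful message stays invisible, so dark granules say nothing about recruitment.

She should rebuild the plasmid with three to six cassettes, preferably six, each containing a U6 promoter, the same ACTB spacer, a scaffold and a terminator. It also needs a separate transfection marker. Her current line can work, but Tet-On dCas9 would reduce the free protein that leaks into the cytoplasm and contaminates granule measurements.

About 24 hours after delivering plasmid and PAMmer, she should image roughly 100 unstressed, marker-positive cells and divide mean cytoplasmic by mean nuclear intensity, subtracting background from both. The ratio should exceed that of a non-targeting plasmid with equally many cassettes. Once smFISH confirms the label's identity, and ACTB RNA and protein levels prove unchanged, she can repeat the heat shock and fit the curve.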